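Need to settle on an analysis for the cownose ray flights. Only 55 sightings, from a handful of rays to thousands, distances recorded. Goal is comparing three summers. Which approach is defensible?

I would use distance sampling with one detection function pooled across all three summers, then estimate each summer from its own sightings and effort. Fifty-five is slightly below the usual 60 to 80, but workable for a simple model, whereas about 18 per summer is too few for separate curves.

If schools were loosely clustered, first plot sightings and total rays in equal distance bands. Spotters may split patches nearby and lump them farther out, so the model adds rays already counted, even with a size covariate. If sightings decline but ray totals stay flat, compare ray density using a strip over that range instead. Bootstrap transects to check, since a few huge schools can hide a real decline.

For the curve, start with a half-normal with log school size as the only covariate, since large schools are visible farther away. Truncate roughly the farthest 5% of distances, and left-truncate any blind strip beneath the aircraft. Divide each school's size by its detection probability, sum these, and divide by the area covered. Try a hazard-rate as a sensitivity check. Pooling assumes comparable detection between years, so also try summer or sea state as a covariate, one at a time.

If schools were consistently defined, make school density your main comparison, with school sizes and ray density alongside, because fewer schools need not mean fewer rays. A few huge schools will dominate the totals, so show the results with and without each summer's largest, keeping it in the main estimate. Recount those schools from photographs if you have them, as their counting error may outweigh any model choice.

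For uncertainty, resample whole transects within summers about 1,000 times, refitting the curve each time. Report ratios between summers with their intervals, which accounts for the shared curve. Expect even a twofold change in school density to be borderline, and ray density to be less precise still. Describe both as densities near the surface, since turbidity and swimming depth can mimic a change in numbers.

If detection looks flat over an inner band holding most sightings, a strip transect there is simpler and equally defensible. If the curve will not stabilise, compare schools per transect with a negative binomial model and log effort as an offset, and call it an index. Whichever you use, restrict the comparison to areas and weeks flown in all three summers, so that migration timing contributes less.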